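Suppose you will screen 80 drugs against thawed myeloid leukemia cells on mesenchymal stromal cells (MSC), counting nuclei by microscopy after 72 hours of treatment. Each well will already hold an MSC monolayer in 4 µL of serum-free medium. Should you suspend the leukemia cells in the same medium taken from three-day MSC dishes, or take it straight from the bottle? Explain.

Model answer: The count depends on a living layer staying flat after a second population arrives. If such a layer pulls away, it gathers cells into heaps that software cannot separate, and the numbers stop reflecting treatment.

Here, primary leukemia cells arriving in fresh medium can detach the MSC, for unknown reasons. Stromal counts would fall, leukemia counts would scatter, and drugs could be misranked in either direction.

Choose the medium from the dishes, which reduces detachment without evidently changing drug responses. Rinse MSC at about 70% confluence with PBS and give them serum-free medium for three days. On thawing day, centrifuge that medium and immediately suspend the leukemia cells in the undiluted supernatant. Add 2 µL gently to the existing 4 µL, making one third conditioned medium, and check for holes before dosing.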